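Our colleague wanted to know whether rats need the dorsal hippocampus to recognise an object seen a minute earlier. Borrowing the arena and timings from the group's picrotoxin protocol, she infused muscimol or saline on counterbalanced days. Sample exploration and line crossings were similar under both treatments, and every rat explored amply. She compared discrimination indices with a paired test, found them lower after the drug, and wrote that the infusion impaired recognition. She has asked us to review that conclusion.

Data like these arise because rats favour new objects, and that preference shrinks when a treatment disturbs either recognition or the initial inspection. With picrotoxin, a GABA-A antagonist, the reading can be difficult. Ventral doses of 150 or even 100 ng per side can produce seizure-related signs in a majority of unstressed rats and reduce sampling, making both prime suspects for any deficit.

She used muscimol, however, an agonist that suppresses neuronal activity. Seizures from disinhibition are therefore not the issue, and she need not rescore for them. Muscimol can have nonspecific effects at higher doses, but her sampling and movement comparisons already address those.

Her analysis should stand. She should report (novel − familiar)/(novel + familiar) with the paired comparison, alongside the treatment-by-object interaction on raw times and the results for each object. Increased attention to the familiar object would point towards forgetting.

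The brief delay is no objection, because recognition can need the dorsal hippocampus even then. Dorsal findings do vary among laboratories, which she should mention and check in her next cohort.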